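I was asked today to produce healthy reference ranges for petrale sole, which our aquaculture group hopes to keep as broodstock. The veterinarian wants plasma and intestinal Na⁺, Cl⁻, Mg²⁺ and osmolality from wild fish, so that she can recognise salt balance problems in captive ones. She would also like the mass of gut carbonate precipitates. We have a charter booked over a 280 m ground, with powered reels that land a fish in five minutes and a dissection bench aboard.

My first thought was that the freshest sample would be the most natural. But each sole will have been pulled through the water at nearly a metre per second, which probably pushes seawater into the gut. Lacking a swim bladder won't prevent that. I'd expect inflated anterior Na⁺, Cl⁻ and osmolality, diluted Mg²⁺, and a convincing imitation of absorption. Capture can raise plasma osmolality too. Against such ranges, healthy broodstock could look abnormal.

So the reference animals must be recovered fish, and I need chilled tanks aboard.

First, I'll confirm that these sole survive the ascent. Most will go directly into aerated seawater at bottom temperature, and I'll dissect a comparison group on the boat.

Ashore, I'll keep them quiet at that temperature and sample at perhaps ten days, three weeks and six weeks. There is no established minimum, so I need to see the values settle. Each batch gets at least four days without food or handling. I'll log gut contents throughout, as the boat group may have just eaten.

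For every fish, I'll take blood, euthanise, collect the segments separately, spin out the solids and run the same assays. My model will include group, segment and their interaction, with a random effect for fish.

Then I'll check gut against plasma osmolality in each individual. Near agreement is what I expect at rest. An anterior excess of roughly 100 mOsm/kg, alongside high Na⁺ and low Mg²⁺, would suggest intrusion. I can approximate the seawater share from Na⁺ as (deck − recovered)/(seawater − recovered).

The veterinarian gets the settled values, with a note that fish at depth might differ because of pressure. If the sole don't survive, I can offer only post-capture values. Deck samples are probably adequate for precipitate mass, though I'll compare the groups to check that in this species.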